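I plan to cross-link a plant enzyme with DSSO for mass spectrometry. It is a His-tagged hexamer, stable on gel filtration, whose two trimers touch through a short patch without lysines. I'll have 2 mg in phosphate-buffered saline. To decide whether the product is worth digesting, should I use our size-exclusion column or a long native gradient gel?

**Best answer:** Your test requires a small noncovalent contact to survive a separation. Separations can pull weak partners apart while reporting on them, so association gets underestimated. Oppositely charged proteins, for example, can part during gel filtration because salt screens their attraction while the column dilutes them.

Your trimer contact is the vulnerable one, and DSSO has nothing there to bridge. Modification nearby could conceivably weaken it enough for the gel to finish the job, making you discard good hexamer. That explanation is untested and the evidence comes from another protein, but DSSO-treated complexes can split on native gels while staying assembled in solution.

Use the column, which your untreated enzyme tolerates. Keep physiological salt, and run quenched and untreated samples at similar concentrations on a resin separating hexamer from trimer and dodecamer. Digest the peak matching the control, even if it gives trimers on a gel. Discard only if too little is recoverable. Sparse links between trimers wouldn't mean that the reaction failed.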